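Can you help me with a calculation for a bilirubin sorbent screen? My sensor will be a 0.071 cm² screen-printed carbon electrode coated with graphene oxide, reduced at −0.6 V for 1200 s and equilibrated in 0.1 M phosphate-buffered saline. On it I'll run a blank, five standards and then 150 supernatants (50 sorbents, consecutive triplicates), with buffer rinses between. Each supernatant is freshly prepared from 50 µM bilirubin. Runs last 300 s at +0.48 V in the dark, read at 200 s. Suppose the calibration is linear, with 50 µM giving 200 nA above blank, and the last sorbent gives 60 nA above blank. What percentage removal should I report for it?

I start with the arithmetic: 60/200 of 50 µM is 15 µM remaining, or 70% removal. That assumes the electrode is as sensitive during runs 154 to 156 as it was during calibration, with about 12.5 hours of bilirubin oxidation in between.

I doubt that it will be. Bilirubin is poorly soluble near neutral pH and adsorbs strongly on graphitic carbon, and its oxidation products form a passivating film that buffer rinses remove poorly. Is there enough material to matter? A typical 100 nA for 300 s passes 30 µC, which at two electrons per molecule is about 0.16 nmol, or 2 nmol per cm² of geometric area. I make that roughly ten monolayers' worth per run. Reduced graphene oxide offers extra area and some product will diffuse away, but retaining even a small fraction over 150 runs could cover the surface.

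Lost sensitivity looks exactly like removal. If the slope has fallen by a quarter, 60 nA means 60% removal. If it has halved, the answer is 40%, and at 30% of the original slope the sorbent has removed nothing. The initial linear calibration cannot reveal this later drift, and consecutive triplicates will agree because they share nearly the same electrode condition. Fresh solutions and darkness protect the bilirubin, but do nothing for the surface.

I would therefore not report 70%. It is probably an overestimate, with later sorbents systematically flattered, and these numbers cannot give the true value. I would measure that supernatant on a fresh, calibrated electrode alongside a sorbent-free 50 µM control, or by absorbance near 440 nm. For the screen, I would scatter the replicates through the run order, bracket every few samples with a blank and control, and replace the electrode when the control falls by about 10%. Removal is then 100 × (1 − sample/control), using neighbouring blank-corrected currents.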